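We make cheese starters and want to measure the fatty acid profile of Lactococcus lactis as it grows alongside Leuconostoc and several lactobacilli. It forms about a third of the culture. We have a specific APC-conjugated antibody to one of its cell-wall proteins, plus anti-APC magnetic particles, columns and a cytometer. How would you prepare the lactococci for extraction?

I would include a trypsin step, because even a specific antibody brings along species attached to the lactococci, and their lipids would enter your profile. Column washing is unlikely to dislodge them.

Give the antibody 15 minutes at room temperature and wash at 13,000 × g for 5 minutes. Bind 10 µL particles for 15 minutes at 4 °C in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Wash again and aspirate completely, since serum blocks trypsin.

Next, incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. This can break the attachments yet preserve fluorescence and bead capture. Load a conditioned column in the magnet, wash three times, and elute outside it in 500 µL buffer.

The approach rests on one Lactobacillus strain and antibody, and your antigen may be more fragile. First try a split sample with and without enzyme, examining eluates and flow-throughs by cytometry and microscopy. Reduce the time if lactococci escape. Confirm purity by plating and sequencing before extracting.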